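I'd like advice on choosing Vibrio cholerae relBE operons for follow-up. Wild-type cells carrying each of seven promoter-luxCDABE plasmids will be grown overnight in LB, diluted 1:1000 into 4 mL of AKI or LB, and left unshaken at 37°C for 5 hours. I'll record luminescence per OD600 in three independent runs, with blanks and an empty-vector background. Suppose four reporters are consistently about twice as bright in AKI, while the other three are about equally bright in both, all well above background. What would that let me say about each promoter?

Light from luxCDABE depends on oxygen, reduced flavin and the energy needed to make the aldehyde substrate, as well as on transcription. With unshaken cultures in two different media, it is reasonable to ask whether AKI simply makes cells brighter per OD600.

Your panel largely answers that. All seven reporters share the host and lux enzymes and, assuming a common backbone, any effect of medium on plasmid copy number. A general twofold boost should therefore lift all seven. Three stay level, and they are well above background, so a detection floor is not hiding their response. For a general boost to explain the pattern, those three promoters would each have to fall by just enough to cancel it, which is much less likely. Carryover from the overnight culture is also negligible after a 1:1000 dilution and five hours of growth.

You can therefore say that four promoters are about twice as active in AKI as in LB at five hours of static growth, as measured by these reporters. The other three are active in both media, with no appreciable difference at that time point. Take the four AKI-responsive operons forward, and keep one of the unchanged promoters as a comparison.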